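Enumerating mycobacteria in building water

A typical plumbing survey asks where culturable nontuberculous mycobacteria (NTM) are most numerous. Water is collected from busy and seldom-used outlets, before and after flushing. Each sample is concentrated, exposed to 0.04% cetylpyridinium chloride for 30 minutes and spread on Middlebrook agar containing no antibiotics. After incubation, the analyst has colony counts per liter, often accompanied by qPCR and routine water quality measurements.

Calling every colony NTM can overstate recovery tenfold and put the wrong outlet first. The pretreatment leaves some competitors alive, and where they began in abundance they can dominate. Clean taps commonly yield at least three quarters NTM, whereas crowded plates from stagnant outlets may yield under a tenth.

Heterotrophic plate counts give the more useful warning. Be wary at thousands of CFU/mL, although no cutoff is established. A strong qPCR signal offers no reassurance, since standing water can favor mycobacteria and their competitors alike.

For each sample, pick a random tenth or more of the colonies, taking extra where NTM are rare. Identify bead-beaten extracts by MALDI-TOF against a mycobacterial library, with a positive control, and stain or sequence any unknowns. Divide the number confirmed as NTM by the number analyzed, and multiply by that sample's presumptive count. Report both counts with the number analyzed, and only then compare outlets.

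A small corrected count beside high qPCR marks a compromised culture. It does not demonstrate scarcity, because NTM may have been overgrown or killed during pretreatment.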